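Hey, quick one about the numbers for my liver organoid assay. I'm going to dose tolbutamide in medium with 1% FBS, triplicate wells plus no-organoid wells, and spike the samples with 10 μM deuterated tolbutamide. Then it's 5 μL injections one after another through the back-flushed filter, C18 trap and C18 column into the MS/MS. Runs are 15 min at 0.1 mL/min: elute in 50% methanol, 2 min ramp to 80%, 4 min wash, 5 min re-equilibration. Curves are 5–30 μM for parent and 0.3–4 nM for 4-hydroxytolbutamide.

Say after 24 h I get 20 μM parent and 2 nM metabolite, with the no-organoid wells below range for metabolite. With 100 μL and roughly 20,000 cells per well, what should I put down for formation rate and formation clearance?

With parent 10,000 times above metabolite, I'd first consider what the filter, trap and injector retain. Parent carryover stays in the parent's mass channel, though, and even 1% of a 30 μM injection adds only 0.3 μM. Metabolite carryover would need to be about 5% of your top standard to shift 2 nM by 10%, which is unlikely with that wash and back-flush.

The drug stock or deuterated spike could also contribute a trace impurity or oxidation product. However, your no-organoid wells get the same medium, plastic, spike and analysis, and read below 0.3 nM. That limits such background to under 15% of your signal.

The serum binds tolbutamide, but 1% FBS supplies only roughly 4 μM albumin against 20 μM drug. Binding should therefore be modest, and matters mainly if you want an unbound clearance.

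So the ordinary calculation stands, assuming your concentrations refer to the original medium after correcting for spike dilution. You have 2 nM × 100 μL = 0.2 pmol per well in 24 h, or 8.3 fmol/h. For 20,000 cells, put down a formation rate of about 0.42 pmol/h per million cells. Conversion is only 0.01%, so metabolism by this route barely changes the parent concentration. Dividing by 20 μM (20 pmol/μL) gives a formation clearance of about 0.021 μL/h per million cells, or 3.5 × 10^-4 μL/min per million cells. Label both as apparent 24-hour averages based on metabolite in the medium and total parent concentration.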